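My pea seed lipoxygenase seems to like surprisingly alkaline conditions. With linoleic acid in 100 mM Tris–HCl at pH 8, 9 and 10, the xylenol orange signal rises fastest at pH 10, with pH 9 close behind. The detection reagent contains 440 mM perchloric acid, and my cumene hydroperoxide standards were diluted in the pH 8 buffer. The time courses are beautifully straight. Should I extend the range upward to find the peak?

Recalibrate before extending it, because you may already have passed the peak. Even with that much acid, hydroperoxide in pH 10 Tris can produce roughly double the color it does at pH 8. The pH 9 signal is also inflated, though less, so your ranking could reverse. A time course stays straight when multiplied by the wrong factor.

Make three sets of standards with blanks, one in each of your actual 100 mM buffers. Rerun the reactions beside them, including no-enzyme controls. Add 150 µL of fresh reagent to each 30 µL aliquot, leave it for 15 minutes at room temperature, and measure at 570 nm.

Find a separate slope for each pH, using only the straight portion, which usually ends near 100 µM. Subtract the control absorbance from each reading and divide by the slope for that pH. Then recompute the rates.

The size of this effect is not well established for linoleic hydroperoxide, so check a known amount in all three buffers. Explore higher pH only if pH 10 still wins.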